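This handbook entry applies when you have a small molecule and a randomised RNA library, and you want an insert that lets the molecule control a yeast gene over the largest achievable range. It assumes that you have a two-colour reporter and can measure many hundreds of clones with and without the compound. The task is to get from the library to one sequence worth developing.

1. Divide the library between Capture-SELEX and column SELEX, and never mix the arms. Capture readily enriches switches but discards aptamers whose docking sequence is tied up internally. These may include the best regulator, and columns can preserve them.
2. Perform around seven capture rounds with five-minute elutions at roughly 100 µM ligand. Stop after two rounds of clearly rising elution, because a single sequence can soon take over.
3. Perform around ten column rounds. Preclear on blank resin to remove matrix binders, bind to ligand resin, wash with twelve column volumes and elute at roughly 500 µM ligand. Increase washing after enrichment begins, and counter-select if background retention grows. Archive all rounds, since reducing the eluting concentration can cost you good switches.
4. Insert capture rounds five and seven and column rounds six, eight and ten into the reporter's 5′ UTR, shifting these to suit your enrichment curves. Presort without ligand to remove inserts that block expression outright.
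5. Assay about 100 clones from each pool individually, because averages conceal outliers. Normalise to the constitutive colour, then divide the ligand-free value by the treated value.
6. When capture hits become repetitive, move all remaining effort to late column pools, including apparently inactive ones. This is the decisive step. A 95% chance of seeing a hit at frequency f requires about 3/f clones, or 600 for one in 200. Neither low medians nor low read counts justify rejection.
7. Retransform outliers to exclude host effects, and establish dose response and specificity. Measure how well column hits anneal to the capture oligonucleotide, which shows whether capture could have found them.
8. Try closing stems of different lengths and stabilities, since regulation can improve substantially without higher affinity.

The supporting evidence is narrow and does not establish how often columns supply the winner. Capture alone is appropriate if moderate regulation will do, screening is limited, or immobilisation would mask the ligand's binding groups.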